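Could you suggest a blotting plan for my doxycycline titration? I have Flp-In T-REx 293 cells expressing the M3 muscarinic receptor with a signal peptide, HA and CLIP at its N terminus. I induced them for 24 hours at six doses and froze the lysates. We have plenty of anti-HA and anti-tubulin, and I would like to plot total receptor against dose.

Order an anti-SNAP antiserum that recognizes CLIP. With this tag arrangement, anti-HA can miss the predominant mature, N-glycosylated receptor even after denaturation, so your curve might describe only the immature minority.

Run your lysates beside parental cells and cells induced throughout in about 6 µM tunicamycin. On the anti-SNAP/CLIP blot, receptor bands should be absent from parental cells, and tunicamycin should replace the slower, mature band with a faster one. Subtract background and plot (mature + immature) / tubulin. The evidence covers one construct and one HA antibody, so yours may work, but first require matching patterns from both antibodies on identical lysates.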